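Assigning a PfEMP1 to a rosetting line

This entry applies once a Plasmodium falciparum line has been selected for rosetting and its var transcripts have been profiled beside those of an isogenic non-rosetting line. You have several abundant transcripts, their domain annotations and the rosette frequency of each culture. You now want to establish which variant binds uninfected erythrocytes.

1. Retain every abundant, enriched transcript, even those weakly present in non-rosetting parasites. If cells carry two PfEMP1s, selection also enriches a passenger, which can be unique to the rosetting line and stain almost every mature infected cell.
2. Make all candidates' NTS-DBLα domains at once, because this region usually binds erythrocytes and a second immunization campaign is costly. Make each adjacent CIDR as a comparator and second immunogen.
3. Incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice, then measure binding by flow cytometry. Known rosetting and non-rosetting domains provide the controls.
4. Test IgG against each NTS-DBLα for rosette disruption at 0.1–100 µg/ml for an hour at 37°C. Irrelevant IgG reveals nonspecific effects.
5. Stain both lines with every antibody. Co-display is documented in very few cultured lines, so investigate overlap with CIDR antibodies, cross-adsorption and two-color staining.
6. Assign the adhesin when staining, binding and disruption agree. Suspect a passenger when both functional assays fail, since antibodies to genuine adhesins occasionally fail to block.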